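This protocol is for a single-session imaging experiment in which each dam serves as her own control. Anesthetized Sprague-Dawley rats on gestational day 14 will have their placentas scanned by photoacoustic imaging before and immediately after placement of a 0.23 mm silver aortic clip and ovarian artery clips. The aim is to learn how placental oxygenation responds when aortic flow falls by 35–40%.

1. **Settle the gap before imaging.** The listed clip immediately lowers downstream aortic flow by about 85%. Using each dam as her own control does not correct this, and the scans would show the response to severe restriction.
2. **Begin a few pilot dams at about 0.43 mm.** This width comes from bench experience and needs confirming in your hands.
3. **Place a flow probe below the clip site.** Record ten minutes before and five minutes after clipping, because oxygenation images do not measure aortic flow. Hold anesthesia constant.
4. **Run shams with identical dissection and a clip on fat.** Steady sham flow shows that the preparation is not drifting.
5. **Calculate 100 × (1 − clipped flow/baseline flow).** Widen the gap if the result exceeds 40%, and narrow it if below 35%.
6. **Recheck blood pressure in any survival follow-up.** The wider gap may not cause hypertension.
7. **Match the surgery to the aim.** Clipping only both uterine and both ovarian arteries at 0.10 mm spares the hindquarters by preserving aortic flow. For this aortic target, image with the calibrated clip.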